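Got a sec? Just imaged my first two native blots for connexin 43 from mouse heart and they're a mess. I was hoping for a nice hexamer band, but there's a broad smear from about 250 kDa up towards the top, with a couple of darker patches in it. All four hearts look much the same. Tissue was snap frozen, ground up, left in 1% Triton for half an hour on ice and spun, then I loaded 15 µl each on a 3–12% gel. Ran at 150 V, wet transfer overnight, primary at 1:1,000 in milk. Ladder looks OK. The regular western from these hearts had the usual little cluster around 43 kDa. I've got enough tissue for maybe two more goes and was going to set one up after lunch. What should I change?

I'd change the extraction first. Much of the heart's Cx43 sits in gap junction plaques that resist cold Triton, so you probably spun much of it away and loaded a mixture of soluble protein and partly dissolved assemblies. Overloading or excess salt comes next. Your normal western argues against serious degradation.

Don't commit a full go this afternoon. Use a little powder from one heart for a small screen. Homogenise it without detergent, with protease and phosphatase inhibitors, and pellet the membranes at about 100,000 g for 30 minutes. Assuming this is blue native, resuspend in 50 mM Bis-Tris, 50 mM NaCl and 10% glycerol at pH 7, and measure the protein. Split it into 50 µg portions in 20 µl and compare 1% DDM, 2% digitonin and your 1% Triton for 30 to 60 minutes on ice.

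Clear at 100,000 g for 15 minutes, or 20,000 g for 30 if that's all you have. Add Coomassie G-250 to a quarter of the detergent concentration, load about 5 and 15 µg of each, and run cold. Leave the transfer and antibody alone for now. Keep the pellets, and run equal fractions of pellet and supernatant on a regular western, so you know how much Cx43 each detergent recovered.

If the lower load sharpens things, it was overloading. If one detergent gives distinct bands, use that for all four hearts. If nearly everything stays in the pellet, your native blot mainly represents the non-junctional pool. Add a lane treated with 1% SDS as a dissociated reference, spaced away from the others.

Don't expect the hexamer at exactly 260 kDa, because bound detergent, lipid and dye make it run higher against a soluble ladder. Those darker patches may already be hexamers and paired channels, broadened by phosphorylation and binding partners. If every condition smears, save the remaining tissue for a sucrose gradient, read out by ordinary western.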